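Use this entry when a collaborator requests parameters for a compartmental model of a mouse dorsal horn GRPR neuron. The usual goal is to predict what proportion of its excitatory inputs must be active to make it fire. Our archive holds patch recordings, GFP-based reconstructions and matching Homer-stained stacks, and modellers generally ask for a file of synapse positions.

Synapse maps come from visible puncta, so every unstained synapse disappears from the model. Homer leaves many synapses on GRPR cells nearly invisible, although adjacent ones are bright and Homer1 transcripts are not reduced. Archived maps would therefore understate the available excitation.

1. Prepare new GRPR-Cre cords with Cre-dependent PSD95-tagRFP and GFP viruses, allowing about 18 days. The archive's shortfall is unmeasured, so no ready correction exists.
2. Label sparsely and reconstruct whole cells, because population samples cannot give individual totals.
3. Keep only cells carrying both constructs, since some receive just one.
4. Image at 63×/1.4 in 0.3–0.5 µm steps and export tagRFP positions from spines and shafts, because both receive synapses.
5. Confirm that most spines contain puncta and that puncta face glutamatergic boutons, to expose incomplete or spurious labelling.
6. Compare spine density with GFP-only controls, because added PSD95 can alter synapse number and size.
7. Ask the modeller to vary the total, as the tag may still miss some sites.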